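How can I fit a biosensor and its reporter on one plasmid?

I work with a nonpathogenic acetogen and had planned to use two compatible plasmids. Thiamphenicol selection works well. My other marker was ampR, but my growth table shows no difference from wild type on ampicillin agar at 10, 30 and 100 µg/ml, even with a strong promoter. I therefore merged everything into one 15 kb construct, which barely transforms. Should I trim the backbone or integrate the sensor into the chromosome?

First retest your ampR strain with carbenicillin, and try both antibiotics in broth. Your whole redesign assumes that you have only one marker, but your table covers one drug on one medium. A β-lactamase can fail there and still give useful selection elsewhere.

Keep the test plasmid in the starter culture with thiamphenicol. Then compare the strain with wild type at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml of each drug, using split plates and paired tubes. You want doses that stop the wild type completely and spare the marked cells.

Keep those small increments. For ampR in *Eubacterium limosum*, a sensible starting point on plates is 20–25 µg/ml carbenicillin, which your spacing skips. That guidance is lightly tested, so measure your own organism's range.

If a gap appears, select a fresh transformation there, include a no-DNA control, and confirm the plasmid in the colonies. Choose the liquid dose from the broth results. You may then be able to return to two plasmids. Otherwise, try another resistance gene before rebuilding.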